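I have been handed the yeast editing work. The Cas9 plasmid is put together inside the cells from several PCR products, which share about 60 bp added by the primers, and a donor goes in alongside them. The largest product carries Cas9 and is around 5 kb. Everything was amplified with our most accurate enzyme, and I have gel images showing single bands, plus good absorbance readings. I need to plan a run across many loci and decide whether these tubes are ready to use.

What does the yeast need from these tubes? It needs the last 60 bases of each piece, and nothing I have measures those. A missing overlap takes about 1% off the Cas9 product, so its band would look the same. Marker and origin can close up without it, leaving me healthy, unedited colonies.

So I will order roughly 20-base primers matching the outermost bases of every overlap and re-amplify each purified, diluted piece. The tailed primers are no use, since they would rebuild whatever is missing. I want a water control and, if we have one, a correctly assembled plasmid.

If the plasmid amplifies and a piece does not, I remake that piece from its original template with another polymerase, probably PrimeSTAR GXL, and retest. I can accept lower fidelity and sequence any plasmid I keep. If both fail, my test needs fixing.

Then I transform about 50 fmol per piece with 500–1000 ng of donor and score the fraction edited. That score matters, because evidence for this fault is thin and passing only proves that some molecules are whole.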